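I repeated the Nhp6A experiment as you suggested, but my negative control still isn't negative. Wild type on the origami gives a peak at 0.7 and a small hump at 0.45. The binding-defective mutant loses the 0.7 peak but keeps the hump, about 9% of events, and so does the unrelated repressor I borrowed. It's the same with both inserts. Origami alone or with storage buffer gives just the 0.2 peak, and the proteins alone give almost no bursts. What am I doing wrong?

Probably nothing. Your control has worked for the 0.7 peak, which needs binding-competent Nhp6A. The hump looks like background that needs both protein and origami, since it ignores protein identity and insert, and your blanks rule out storage buffer and fluorescent contaminants.

First run the same labelled DNA as a plain duplex, with and without each protein, matching buffer, concentrations and burst selection. If the hump is absent there, fit it as a third Gaussian with its area fixed near 9%, only in origami samples containing protein. Calculate the bent fraction as A_0.7/(A_0.7 + A_0.2), since counting the hump would inflate it. Check that your conclusions survive varying the fixed area, and report it with the controls. If the hump appears on the duplex too, or changes systematically with conditions, leave its area free and investigate.

The cause of such background is unknown. One candidate is nonspecific sticking that distorts or clumps a minority of structures, or affects a dye. Compare the 0.45 bursts with the 0.2 bursts in your existing files. Longer, brighter bursts suggest aggregates, while altered stoichiometry or acceptor lifetime suggests a dye effect. Try less protein, an extra 50 to 100 mM NaCl and 0.01% Tween 20, and spin the stocks first.

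Another candidate is something carried through the protein preps, such as a nuclease that frees the labelled segment in your magnesium buffer. That would make the hump grow with incubation time, and calls for another purification step.

To tell these apart, form the hump with the mutant, then add excess unlabelled DNA, or proteinase K to a second sample. If it disappears, bound protein was responsible. If it survives both, check for damage on a gel.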